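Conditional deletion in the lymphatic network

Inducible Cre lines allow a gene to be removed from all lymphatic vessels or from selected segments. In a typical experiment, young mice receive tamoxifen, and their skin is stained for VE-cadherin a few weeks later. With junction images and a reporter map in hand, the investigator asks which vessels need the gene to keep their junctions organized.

These images arise from connected vessels, so a capillary's appearance reflects both its genotype and the collector it feeds. Severe collector damage alone can disorganize buttons in untargeted capillaries within two weeks. Expecting defects only where Cre acts misses this.

Compare even spared capillaries with those of tamoxifen-treated control littermates. To establish a cell-autonomous role, use capillary-restricted or sparse deletion with healthy collectors, since pan-lymphatic deletion cannot show it. The evidence comes from images of juvenile ears, so check other tissues, ages and milder defects directly.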